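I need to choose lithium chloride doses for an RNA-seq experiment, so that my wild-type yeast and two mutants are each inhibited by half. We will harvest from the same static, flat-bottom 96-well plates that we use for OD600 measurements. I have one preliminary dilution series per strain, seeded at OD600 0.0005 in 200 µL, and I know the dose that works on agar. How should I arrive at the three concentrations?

Repeat the dose series with log-phase cells at about OD600 0.01, so that they settle into a confluent lawn. At 0.0005, yeast grow in separate patches, and readings depend on which patches the beam crosses. Small counting error offers no protection. Doses estimated that way could stress your strains unequally, which would then masquerade as genotype effects on expression.

The best density can vary between instruments. Using spectrophotometer values, compare 0.005, 0.01 and 0.02 in four wells each, and use the lowest that gives coinciding curves and an even floor after a day.

Next, prepare ten twofold dilutions, with the highest final dose twice your agar dose. Gently mix 100 µL of double-strength salt with 100 µL of double-strength cells, and read unshaken every 30 minutes. Check treated wells for patchiness too.

When untreated wild type exits exponential growth, divide each OD by that strain's untreated value. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), where x is log10 dose and H is slope. Confirm that each IC50 roughly halves growth before collecting RNA.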